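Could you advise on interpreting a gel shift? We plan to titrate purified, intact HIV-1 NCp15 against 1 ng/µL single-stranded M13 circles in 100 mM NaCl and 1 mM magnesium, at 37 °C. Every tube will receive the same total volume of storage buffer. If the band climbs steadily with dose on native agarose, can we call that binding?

Salt carried in with the protein can distort migration, but your matched buffer volumes take care of that. With a long, loose strand, I would also ask whether the protein changes its shape, since strong folding can make a complex outpace the unbound molecule. Mature NCp7 does that to dilute circles under these conditions, so looking only upwards misses its complexes.

The reversal requires a protein that compacts strongly enough to offset its mass and charge. Yours is the precursor NCp15, which is known to coat these circles and retard them. The conventional reading therefore applies: compare each lane with free DNA, and report the progressively slower band as binding.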